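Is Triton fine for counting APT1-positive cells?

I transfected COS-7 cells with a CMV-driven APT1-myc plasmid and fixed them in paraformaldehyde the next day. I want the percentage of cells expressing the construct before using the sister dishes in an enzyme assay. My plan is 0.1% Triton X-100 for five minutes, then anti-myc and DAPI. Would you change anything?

Your plan is fine. Ordinary permeabilization can fail when you are after endogenous APT1, probably because its epitope is inaccessible. Hot SDS retrieval may help there, though its record across labs is mixed and you would need to verify it by knockdown.

You are detecting a myc tag on overexpressed protein, which routine staining handles well. Permeabilize as planned, block and stain, including a mock-transfected coverslip to set the threshold. Across randomly chosen fields, divide the number of myc-positive cells by the number of DAPI-stained cells and multiply by 100.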